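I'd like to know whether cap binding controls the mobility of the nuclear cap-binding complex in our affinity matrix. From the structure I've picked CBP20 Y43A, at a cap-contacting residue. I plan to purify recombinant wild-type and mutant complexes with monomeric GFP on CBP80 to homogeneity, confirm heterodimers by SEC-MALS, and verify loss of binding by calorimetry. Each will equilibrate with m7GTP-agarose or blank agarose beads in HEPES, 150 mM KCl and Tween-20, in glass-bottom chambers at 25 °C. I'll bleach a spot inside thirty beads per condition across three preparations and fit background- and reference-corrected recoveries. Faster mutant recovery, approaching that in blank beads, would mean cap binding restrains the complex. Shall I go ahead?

Recovery inside a bead reflects both diffusion through the pores and time spent bound, so I want to know whether Y43A could speed it up for some reason besides weaker cap binding. A mutant complex that fell apart would do so, and aggregated wild type would exaggerate the contrast. Purification, monomeric GFP and SEC-MALS make both unlikely. Tyr43 stacks against the methylated guanine, so the substitution is well aimed, and calorimetry will test its effect directly.

Next I consider whether blank agarose is a fair comparison. Attaching m7GTP adds charge and a linker, and the beads could differ slightly in porosity. However, the two complexes have essentially the same size and charge and meet the same affinity matrix, so those effects should act similarly on both. Running each on blank beads would expose altered stickiness to agarose, which the salt and Tween should limit anyway. There is also no RNA or partner protein through which the mutation could act indirectly.

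Brightness will differ, because wild type should concentrate in the cap beads while the mutant stays dimmer. That affects noise, but background and reference correction handle the offsets and imaging fade most likely to distort the curves. Repeated rebinding could make wild-type recovery much slower than its true dissociation, which would matter if you were reporting an off-rate. For your question, rebinding is part of the restraint being measured. Likewise, dense ligand might still slow a weakly binding mutant, but your prediction only requires it to approach the blank.

I don't see a remaining risk that warrants changing the design, so I would go ahead as planned. If the mutant recovers faster and approaches its blank-bead behaviour, I would be fairly confident that cap binding restrains the complex in this matrix.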